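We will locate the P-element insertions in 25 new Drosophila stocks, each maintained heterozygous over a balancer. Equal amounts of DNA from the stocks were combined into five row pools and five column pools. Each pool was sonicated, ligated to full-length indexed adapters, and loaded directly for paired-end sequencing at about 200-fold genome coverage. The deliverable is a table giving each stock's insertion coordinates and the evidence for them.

Reads in these libraries come from randomly broken genomic DNA, so a junction is sampled roughly in proportion to its frequency in the pool. One heterozygous stock among five supplies a tenth of the chromosome copies. We therefore expect about 20 reads across each junction before alignment losses.

Recovery would be far less even had we enriched the flanks by nested PCR from the element. Junction-specific efficiencies would compound, and we would need to accept single ends at any count above background, relying on row and column agreement. Our libraries went straight from ligation to sequencing, so that source of distortion is absent and conventional criteria apply.

We will require split reads at both junctions, the eight-base target-site duplication, and an insertion fraction compatible with one tenth given local depth. Passing sites will be assigned to stocks by their row and column. Candidates with one junction or far too few reads will be withheld and inspected for misalignment or rearrangement. Each reported location will be confirmed by locus-specific PCR on the assigned stock.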